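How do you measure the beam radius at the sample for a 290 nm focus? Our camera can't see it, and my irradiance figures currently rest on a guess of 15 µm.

Use a knife-edge scan. Mount a razor blade on a micrometer stage in the sample plane, with a UV-enhanced silicon photodiode close behind it. Step across the beam in 1 to 2 µm increments, always from the same direction to avoid backlash.

For a Gaussian beam, the 1/e² radius w is the distance between 10% and 90% transmission divided by 1.28, or you can fit an error function. Repeat in both axes and at several positions through the focus. Peak irradiance is 2P/(πw²), with P measured at the sample, so a 10% radius error becomes 20%.

Without a fine stage, image the visible fluorescence from a thin dye film on quartz, calibrating your camera with a stage micrometer. Keep the power low, since saturation and bleaching broaden the spot.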